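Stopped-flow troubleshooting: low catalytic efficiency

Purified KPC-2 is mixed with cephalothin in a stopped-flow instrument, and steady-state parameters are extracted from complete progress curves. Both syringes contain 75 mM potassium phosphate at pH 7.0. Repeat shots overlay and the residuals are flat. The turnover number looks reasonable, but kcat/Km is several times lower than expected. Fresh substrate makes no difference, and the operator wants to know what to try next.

Suspect the buffer. Phosphate competes with substrate for KPC-2, with a Ki near 7 mM, multiplying Km by (1 + [phosphate]/Ki) while largely sparing kcat. It also raises inhibitor IC50 values. Competition preserves the form of the rate equation, so clean residuals cannot exclude it.

Prepare both syringes in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, keeping leftover phosphate below 0.5 mM. To confirm the cause, measure at several phosphate concentrations from 10 to 100 mM, matching pH and balancing ionic strength with NaCl. Km should rise while kcat holds steady.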